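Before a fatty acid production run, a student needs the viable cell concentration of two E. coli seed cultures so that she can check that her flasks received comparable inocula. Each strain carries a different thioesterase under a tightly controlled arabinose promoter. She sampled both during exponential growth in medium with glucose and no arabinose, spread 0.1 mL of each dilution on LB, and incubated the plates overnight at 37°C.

Most people would simply count the overnight colonies, and here that is right. An observed count equals the eventual count times the share already visible. When cells are stressed by their own product, that share can stay low for days and differ between strains, which calls for recounting to a plateau. These cultures were uninduced and growing exponentially, so that stress is absent and the share is essentially one by morning. She can choose plates with 30–300 colonies and calculate colony-forming units per mL = colonies / (0.1 mL × dilution fraction).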